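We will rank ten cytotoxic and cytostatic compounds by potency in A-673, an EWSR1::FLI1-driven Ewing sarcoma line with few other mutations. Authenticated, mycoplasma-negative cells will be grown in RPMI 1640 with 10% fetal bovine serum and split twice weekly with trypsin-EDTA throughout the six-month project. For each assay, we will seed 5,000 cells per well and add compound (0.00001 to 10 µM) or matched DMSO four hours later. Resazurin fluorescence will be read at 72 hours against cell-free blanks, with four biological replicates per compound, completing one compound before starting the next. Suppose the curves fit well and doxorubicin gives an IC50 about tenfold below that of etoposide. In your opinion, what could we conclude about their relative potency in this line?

Picture what an A-673 cell goes through in your project. Twice a week it is detached, diluted and allowed to regrow, for about fifty passages in all. Any descendant that divides faster or tolerates trypsin better gains ground, and because you test compounds in sequence, the cells meeting etoposide could be months older than those meeting doxorubicin.

To erase your result, though, that history would have to shift sensitivity about tenfold. The cell is already long adapted to culture, its growth depends on a fusion it cannot afford to lose, and its comparatively quiet genome offers limited variation to select. It also never meets either drug in the stock flask, so nothing directly favours drug efflux or reduced topoisomerase II. I would expect drift to stay within ordinary assay variation, roughly twofold, which could swap close neighbours in your ranking but would not close this gap.

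On assay day, the cell is trypsinised, waits briefly in suspension and has four hours to settle before the drug arrives. It may still be spreading, but both drugs enter without needing it to be attached, and it starts from the same state for each. Over the next 72 hours it would normally divide two or three times, so it has ample opportunity to encounter trapped topoisomerase II complexes and then arrest or die. An arrested, enlarged cell still reduces resazurin, which can raise the apparent IC50, but both drugs provoke that response, so it is unlikely to create a tenfold difference.

You can conclude that doxorubicin is about ten times more potent than etoposide in A-673, on a molar basis, at reducing viable-cell signal over 72 hours. That fits their known pharmacology, and I would expect it to reproduce in earlier or later passages. The IC50 reflects growth arrest and killing together.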